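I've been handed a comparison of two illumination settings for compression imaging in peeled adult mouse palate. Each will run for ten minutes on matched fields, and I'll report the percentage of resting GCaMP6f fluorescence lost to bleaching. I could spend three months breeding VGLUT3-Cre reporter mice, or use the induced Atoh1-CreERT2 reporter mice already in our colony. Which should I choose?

A skin driver used in the mouth makes me pause, because markers can pick up additional populations away from home. A blood rule for conventional T cells, for instance, also catches regulatory-looking cells in breast tumours. Similarly, Atoh1-CreERT2 can label mostly non-Merkel oral cells, whose compression responses get credited to Merkel cells. Studying those responses would call for VGLUT3-Cre, keratin 8 staining and single-cell analysis.

That mistake requires a claim about a cell type, though, and I'm making none. I'm asking which setting bleaches the same fluorescent protein faster in matched tissue, and any labeled cell can tell me. New mice would only cost time. I'll use the Atoh1-CreERT2 animals, subtract background, and compare the fractional loss of resting fluorescence under the two settings.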